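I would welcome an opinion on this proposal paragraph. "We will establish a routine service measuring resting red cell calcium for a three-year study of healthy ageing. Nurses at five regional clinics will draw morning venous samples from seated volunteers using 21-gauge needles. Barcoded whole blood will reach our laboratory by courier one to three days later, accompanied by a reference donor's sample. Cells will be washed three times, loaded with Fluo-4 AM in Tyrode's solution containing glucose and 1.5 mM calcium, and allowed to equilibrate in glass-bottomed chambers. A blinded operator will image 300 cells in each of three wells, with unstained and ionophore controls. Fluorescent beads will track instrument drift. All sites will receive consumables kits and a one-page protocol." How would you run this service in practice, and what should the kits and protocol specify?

Red cells keep metabolising in the courier's box, and their low resting calcium depends on a pump that needs ATP from glycolysis. Blood starts with about 5 mM glucose and loses roughly 0.3 mM per hour at room temperature, so an unsupplemented tube runs out within about a day. Your samples travel for up to three. In heparin, ATP-depleted cells would face over a millimolar of free calcium, roughly twenty thousand times their internal level. EDTA would prevent that influx but leave them starving when they meet calcium again in Tyrode's solution.

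Glucose during loading may restore some pumping, but it cannot be relied upon to replace degraded adenine nucleotides or reverse membrane damage. Transit time could then masquerade as a clinic effect, or as ageing if older donors' cells tolerate storage less well. The reference sample can flag a bad shipment, but cannot correct for individual susceptibility.

The other steps worry me less. A 21-gauge needle should cause little shear damage, and three washes remove nearly all the anticoagulant. Haemoglobin attenuates fluorescence, but Fluo-4 remains workable for relative comparisons, with your controls covering background, responsiveness and drift. Three hundred cells per well is ample, although counting cannot remove a storage bias.

I would run the service with two additions. First, specify preservation in transit by supplying citrate-phosphate-dextrose-adenine tubes, which add roughly 20 mM glucose, and logged shippers holding 2 to 8°C, although laboratories' results differ on how well these conditions preserve resting calcium. The protocol should tell nurses to fill to the mark, invert gently, record the time, refrigerate promptly without freezing and never substitute tubes. Second, because cold and citrate themselves disturb ion balance, validate this before recruitment using split samples from younger and older donors, measured fresh and after one, two and three days, with a fixed recovery at 37°C. Accept only transit times that preserve the fresh values. I am confident that unsupplemented blood risks misleading you, but only moderately sure that preserved samples will last all three days.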